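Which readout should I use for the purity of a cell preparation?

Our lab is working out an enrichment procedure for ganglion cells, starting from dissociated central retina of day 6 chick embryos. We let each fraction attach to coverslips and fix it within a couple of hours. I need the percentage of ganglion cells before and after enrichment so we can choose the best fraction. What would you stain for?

Most people would reach for RA4 or neurofilament-M and divide positive cells by total nuclei. At this age, that overstates purity, because developing amacrine, horizontal, bipolar and photoreceptor cells carry both antigens for a while. Your winning fraction might just be the richest in young neurons. RA4 also misses most ganglion cell bodies by day 6. Appearance will not help, as even in intact tissue a migratory form or vitreal position is inconclusive.

Use mouse anti-Islet1, starting at 1:50, with rabbit anti-Prox1 at 1:5,000, an antibody to choline acetyltransferase (ChAT) and DAPI. Calculate percent purity as 100 × (Islet1-positive cells lacking both Prox1 and ChAT) ÷ (all intact nuclei). Prox1 takes out horizontal cells, while ChAT takes out the earliest cholinergic amacrine cells, which otherwise qualify. Hu C/D can stand in for Islet1 if you use it for every fraction with the same exclusions.

This scheme rests mainly on qualitative staining of sections. Check it on sister coverslips with Brn3a, remembering that Brn3a may leave some ganglion cells unlabeled.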